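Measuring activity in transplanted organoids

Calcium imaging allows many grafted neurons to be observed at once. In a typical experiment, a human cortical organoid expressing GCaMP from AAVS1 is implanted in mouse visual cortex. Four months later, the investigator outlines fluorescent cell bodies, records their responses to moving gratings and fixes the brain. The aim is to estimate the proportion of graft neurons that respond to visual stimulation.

Establish the denominator with a label that does not depend on the indicator. GCaMP is a transgene, and transgenes may be silenced during neuronal differentiation, including those at safe harbor loci. A neuron without indicator is never outlined, however strongly it responds. Where loss accompanies maturation, imaging can make a graft appear less developed and less connected than it is.

Begin by staining sections for human nuclear antigen and NeuN, together with immature markers such as DCX and SOX2. Identify human neurons blind to GCaMP. Align the sections with the live image stacks and grade each neuron in the imaged volume as bright, dim or undetectable. The proportion that could have been outlined, calculated per animal, is f. Antibody-enhanced GCaMP signal is unsuitable for this count because it exaggerates live visibility. Resting GCaMP is also faint, so darkness alone does not establish silencing.

Next, ask whether visibility declines with maturity or time since implantation. As supporting controls, verify nearly universal expression before surgery and follow unimplanted organoids for the same period.

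Then calculate the overall responsive proportion:

p = fv + (1 − f)u

Here v and u are the responsive proportions of detectable and undetectable neurons. An unknown u can range from zero to one. With illustrative values of f = 0.7 and v = 0.1, p lies between 7% and 37%, before sampling error.

To narrow this interval, record independently of GCaMP, using a red calcium dye or dye-filled patch electrodes. Include faint and dark cells, note whether each lies in the core or at the margin, and confirm human neuronal identity afterward.

The link between silencing and maturity rests on limited qualitative observations, and dark neurons cannot be assumed to be mature. Unless nearly all neurons are detectable or sampling was independent of the indicator, restrict conclusions to GCaMP-positive cells and acknowledge that better-connected neurons may have been excluded.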